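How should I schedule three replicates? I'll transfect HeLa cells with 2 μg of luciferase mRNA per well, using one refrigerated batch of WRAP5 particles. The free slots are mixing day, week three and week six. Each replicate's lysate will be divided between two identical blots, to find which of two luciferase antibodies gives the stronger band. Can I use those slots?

You're sampling a stored mixture at several ages, and such mixtures can go on changing, much as the protein partners SpyTag and SpyCatcher apparently keep bonding in stored gel samples. Indeed, WRAP5 particles at this dose seem to damage membranes when fresh, yet hardly do so after 30–90 days at 4 °C, while still expressing well. Your first cells may be less healthy than your last.

To mislead you, though, particle age would have to differ between the things being compared. Both antibodies see the same lysate, so whatever happened to those cells is shared exactly.

Use the slots you have, with the one batch. Load equal amounts, process and expose each pair of blots together, and calculate the ratio of the two antibodies' signals within each replicate. Then summarise the three ratios.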